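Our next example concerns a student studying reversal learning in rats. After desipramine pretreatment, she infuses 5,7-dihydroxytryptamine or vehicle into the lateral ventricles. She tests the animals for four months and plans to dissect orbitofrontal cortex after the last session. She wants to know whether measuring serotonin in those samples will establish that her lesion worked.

Assaying brains after testing is standard, and its weakness is that serotonin may have returned by then. That happens after infusion directly into cortex, which largely spares raphe cell bodies and can let orbitofrontal levels normalize in about three months. But notice where she infused. The ventricular route damages the cell bodies too, so she can expect depletion to remain large, around 80% or more. She should go ahead, collect tissue after the final session, and compare raw concentrations with her shams. She needs no separate early cohort.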